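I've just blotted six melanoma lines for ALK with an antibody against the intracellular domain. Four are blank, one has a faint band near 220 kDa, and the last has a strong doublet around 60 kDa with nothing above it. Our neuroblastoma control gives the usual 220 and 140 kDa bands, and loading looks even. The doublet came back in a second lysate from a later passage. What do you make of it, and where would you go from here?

My best bet is ALK-ATI, an isoform described in a subset of melanomas. It comes from alternative transcription initiation in intron 19 and contains exons 20 to 29, so it retains the kinase domain but lacks the extracellular and transmembrane regions. Three start codons give proteins of roughly 58 to 61 kDa, which fits a reproducible doublet with nothing above it. The faint 220 kDa band in the other line is probably a little full-length ALK.

The main alternatives are a fusion, although most run larger, and a cross-reacting protein. Degradation is unlikely with no larger species in two lysates.

I'd start with RT-qPCR comparing a 5' ALK amplicon with one in the kinase domain, plus RT-PCR from the transcribed end of intron 19 into exon 21. Use DNase-treated RNA and a no-RT control, with the neuroblastoma and a blank line for comparison. Strong 3' expression alone fits either ATI or a fusion, but an abundant, sequence-confirmed product joining intron 19 to spliced exons 20 and 21 strongly favours ATI. Then 5' RACE will establish the start site or identify a fusion partner, with RNA-seq as a fallback. Break-apart FISH should be negative for ATI.

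Alongside that, try two siRNAs within exons 20 to 29 and blot at 48 to 72 hours. Check the target positions before ordering, because upstream siRNAs will miss this transcript. Loss of both bands confirms that they are ALK. If they persist despite good RNA knockdown and a second intracellular antibody such as D5F3 misses them, suspect cross-reactivity.

If it is ATI, blot for phospho-ALK after a few hours with crizotinib or lorlatinib, then compare 72-hour viability with your negative lines over about 1 nM to 1 µM. Check BRAF and NRAS status too. Evidence that ATI drives growth or predicts inhibitor response is mixed, so I'd want the drug and knockdown results to agree before calling the line ALK-dependent.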